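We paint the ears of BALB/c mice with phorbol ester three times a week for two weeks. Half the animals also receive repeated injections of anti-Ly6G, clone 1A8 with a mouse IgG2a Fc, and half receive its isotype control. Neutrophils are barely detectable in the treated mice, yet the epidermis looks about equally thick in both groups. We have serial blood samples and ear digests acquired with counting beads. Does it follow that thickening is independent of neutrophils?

Start with what produces the measurement. As a rough bookkeeping model, write

ΔT ≈ aΔN + bΔM,

where ΔT is the treated-minus-control difference in thickness, ΔN and ΔM are the differences in tissue neutrophils and monocytes, and a and b are their effects per cell.

Reading ΔT as a neutrophil effect assumes that the second term is zero. However, murinized 1A8 can eliminate neutrophils while raising monocytes in blood and inflamed skin. The terms could then cancel, or monocytes could create a difference alone. Validation must therefore detect gains as well as losses, and the steps follow.

1. Each difference needs a reference, so give every antibody an inflamed, isotype-matched control.
2. Thickness accumulates over time, so sample blood at baseline, 24 hours after each dose and before redosing, then ears at the endpoint.
3. Injected antibody masks Ly6G, so use other markers. Within live CD45+ CD11b+ cells, neutrophils are Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Monocytes are CD115-positive in blood and Ly6C-high in skin.
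4. Removing a fraction f of leukocytes multiplies all remaining shares by 1/(1−f), so count per microliter and per ear.
5. Calculate treated-to-control ratios with confidence intervals. Require sustained neutrophil loss and monocyte intervals tight around one, judged against control variability. If both hold, one regimen suffices.
6. If monocytes rise, one equation cannot separate two unknown effects. Repeat with a regimen that makes ΔM negligible. Rat 1A8 is a candidate, but it depletes less efficiently and both populations need recounting. If it fails, check genetic neutropenia likewise.

Provided tissue neutrophils fell substantially, matching effects support a neutrophil contribution and two null results argue against one. A rat-only effect suggests compensation. A murinized-only effect could reflect either deeper depletion or extra monocytes.

Evidence for the rise is limited, and its influence on thickness is unproven, so measure ΔM in your own mice.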